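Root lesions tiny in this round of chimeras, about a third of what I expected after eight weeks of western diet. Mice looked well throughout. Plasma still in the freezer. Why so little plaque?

My best bet is that cholesterol never rose far enough, so I'll run the frozen plasma alongside samples from a good cohort. Ldlr-null mice on western diet should reach roughly 800 to 1,500 mg/dL.

- If cholesterol is very low, I'll check donor and recipient genotypes. Apoe-sufficient marrow largely corrects an Apoe-null host, and Ldlr heterozygotes make little plaque. Either means changing the mice. If I used AAV-PCSK9, plasma PCSK9 will reveal failed dosing.
- If it is moderately low, I'll check the diet lot and feeding records, then order fresh diet with 21% fat and 0.15 to 0.2% cholesterol.
- If it is on target, the sections may have missed the peak. I'll look for all three cusps and remeasure at matched levels across about 400 microns, with some old slides mixed in.
- If the sections hold up, eight weeks was probably too short for this batch, especially if it had more males, which tend to have smaller root lesions.

I'll also split the results by donor, since normal plaque in the controls would suggest a real marrow effect.

Next round, I'll use one sex, allow four to six weeks for recovery, confirm over 90% donor myeloid chimerism and feed for twelve weeks. A cholesterol check after three weeks of diet will catch a repeat early.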